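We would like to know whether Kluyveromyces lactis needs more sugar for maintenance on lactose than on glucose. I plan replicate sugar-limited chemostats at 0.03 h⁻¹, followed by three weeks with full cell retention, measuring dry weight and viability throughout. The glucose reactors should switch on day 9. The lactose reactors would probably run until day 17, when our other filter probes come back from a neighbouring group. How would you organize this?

A quick reading of that experiment would assign any maintenance difference to the sugar, although the lactose cultures would also have had eight more days in the chemostat. Both groups clear five volume changes, about seven days at your rate, but renewing the medium does not ensure that the cells have settled.

The warning comes from a protein-secreting Komagataella phaffii Δflo8 strain. Under glucose limitation at 0.025 h⁻¹, its retentostat maintenance is nearly twice as high after an 18-day chemostat as after a 12-day one, and its viability and biomass yield are reduced.

Here is what I would do:

1. Set one duration for both sugars, ending soon after you confirm steady state. Use your day 9 if that allows confirmation in both.
2. Fix the switch dates now, and inoculate the lactose reactors eight days later. Do not prolong the glucose runs to match, as that could raise maintenance in both groups.
3. Analyze separately any reactor that overruns.
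4. If the loan makes long holds unavoidable, compare your longest hold with a prompt switch on the same sugar, in replicate. Use one cell bank and stagger the starts, so both groups switch on the same day with the same medium lot.
5. For that check, follow viability and fit maintenance from viable biomass accumulation. See whether the groups differ by more than the replicates do among themselves.

Is this sure to improve your results? You can rely on equal durations to remove unequal waiting as an explanation for a difference between sugars. Whether a shorter hold lowers maintenance in K. lactis is less certain, because the effect is not established beyond that K. phaffii strain and dilution rate. Step 4 is how you would find out if you had to wait. With the probes' return date already known, postpone the lactose inoculation and switch both groups promptly.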